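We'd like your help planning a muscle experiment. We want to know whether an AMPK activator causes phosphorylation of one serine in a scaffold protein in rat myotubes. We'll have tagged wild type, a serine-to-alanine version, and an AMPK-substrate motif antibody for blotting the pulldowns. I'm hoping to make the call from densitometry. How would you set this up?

Run both constructs at roughly endogenous expression, with activator and vehicle. Normalize each phospho-band to total recovered scaffold, then calculate activator minus vehicle.

A surviving band cannot rule out your serine, because motif antibodies can report several sites at once. Hepatocyte-overexpressed SIK2 needs three or four substitutions to lose its glucagon-induced signal, though your scaffold may differ.

If mutation reduces induction to background, call the serine necessary for the signal. If induction continues, retain it, locate other responsive sites by mass spectrometry, verify them on native scaffold, and blot combined mutants beside your original constructs.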